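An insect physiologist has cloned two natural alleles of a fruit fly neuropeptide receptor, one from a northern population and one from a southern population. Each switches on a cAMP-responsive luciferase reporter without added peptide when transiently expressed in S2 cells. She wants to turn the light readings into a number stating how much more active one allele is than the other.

Let x be the cumulative exposure to receptor, which grows with plasmid dose and time, and let a be activity per molecule. Cells have finite output, so a simple illustrative model of fold induction is

F = 1 + M·ax/(K + ax),

where M is the maximum increase and K is the input giving half of it.

When ax greatly exceeds K, F approaches 1 + M. Activity has dropped out, so a routine 24-hour reading can give a ratio near one despite a threefold difference. When ax is well below K, F − 1 is proportional to a, and the difference survives. When x is tiny, both alleles sit at baseline.

She therefore needs small x with a clear signal. She should lyse about 9 hours after transfection, or titrate receptor plasmid in twofold steps from about 6 ng per 24-well culture at 24 hours, with reporter and total DNA fixed. For each condition she computes F = signal/neutral control, then F(north)/F(south), and checks equal abundance by immunoblot.

The timing is borrowed from limited mammalian evidence, so she must verify that both signals exceed control and are still climbing.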